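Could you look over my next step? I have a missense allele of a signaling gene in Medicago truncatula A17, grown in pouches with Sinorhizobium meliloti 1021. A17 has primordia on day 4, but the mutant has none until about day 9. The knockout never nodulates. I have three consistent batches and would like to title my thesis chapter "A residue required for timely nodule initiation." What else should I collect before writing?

Repeat the time course with S. medicae WSM419 alongside 1021 before choosing that title. Strain 1021 is a less effective partner for A17 and can exaggerate an early delay in a weak mutant while A17 itself stays on schedule. A fourth batch with 1021 could not reveal this.

Give A17, the missense line and the knockout each strain at the same density, in one run. Stain marked bacteria around day 3 to assess curling and infection threads. Tally primordia, white nodules and pink nodules near days 4, 10 and 18, then test whether the gap between mutant and A17 depends on the strain.

Keep plants for acetylene reduction at three weeks, sections of pink WSM419 nodules at four, and shoot dry weight at eight, because the lag may be masking a maturation defect.

If initiation is late with both partners, your title holds for these conditions. If WSM419 removes the lag, call it strain-dependent and build the chapter around the defects that persist. This effect is thinly documented, so your allele could go either way.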